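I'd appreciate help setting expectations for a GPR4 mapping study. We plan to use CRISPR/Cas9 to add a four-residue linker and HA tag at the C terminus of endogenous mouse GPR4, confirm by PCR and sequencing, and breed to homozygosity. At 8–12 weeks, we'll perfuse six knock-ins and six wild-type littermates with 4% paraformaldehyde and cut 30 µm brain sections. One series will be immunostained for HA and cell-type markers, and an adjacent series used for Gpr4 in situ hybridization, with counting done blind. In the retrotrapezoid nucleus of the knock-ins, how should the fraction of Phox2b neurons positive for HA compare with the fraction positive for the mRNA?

If I follow a GPR4 molecule through this experiment, it is made from its own locus, under normal regulation, and carries about thirteen extra residues on its cytoplasmic tail. Could those derail folding or trafficking? To change a cell count, they would have to push the receptor below detection in many neurons. Small C-terminal tags are usually tolerated by GPCRs, and even altered signalling would generally leave the cell HA-positive, so I think that is unlikely.

Next the receptor experiences anaesthesia, perhaps some acidosis, and perfusion. It might be activated and internalized, but a few minutes is too short for substantial degradation, and permeabilized sections will still reveal it.

My remaining thought is sensitivity. GPCRs are scarce, and some protein will sit in dendrites, so a weakly expressing soma could be missed. That should trim the count modestly, since Gpr4 is well expressed in these neurons, and the wild types will define background staining.

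I therefore expect the two fractions to be similar, with most retrotrapezoid Phox2b neurons positive by each method, roughly 70–90% depending on how the nucleus is outlined. HA should match the mRNA fraction or fall slightly below it.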